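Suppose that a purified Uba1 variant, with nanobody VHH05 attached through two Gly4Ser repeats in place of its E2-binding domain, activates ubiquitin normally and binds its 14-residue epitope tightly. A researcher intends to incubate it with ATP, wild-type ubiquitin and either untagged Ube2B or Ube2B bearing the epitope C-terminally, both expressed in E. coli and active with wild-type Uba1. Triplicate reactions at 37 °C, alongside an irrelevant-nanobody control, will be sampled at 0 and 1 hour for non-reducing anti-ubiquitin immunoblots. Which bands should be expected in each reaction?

An anti-ubiquitin blot shows free ubiquitin and anything covalently carrying it, and non-reducing conditions preserve thioesters. The nanobody-epitope complex dissociates in SDS, so binding alone gives no shifted band. Uba1 can charge its own cysteine without its E2-binding domain, but efficient onward transfer needs E2 recruitment, which here only the VHH05-epitope pair provides.

One concern is whether the tethered Ube2B can reach that cysteine. Two Gly4Ser repeats span up to roughly 3.5 nm, and the C-terminal tag adds freedom while leaving the E2's catalytic face available. With the nanobody sitting where the native recruiting domain was, productive encounters are likely. Even transfer far slower than the normal timescale of seconds would show after an hour.

Tight binding could also slow release of charged E2. At worst, this would limit loading to about one E2 per enzyme, weakening the band without abolishing it. Finally, charged Ube2B can transfer ubiquitin to lysines on itself or nearby proteins. That may add higher bands over an hour, but these depend on prior loading and would preserve the contrast between reactions.

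At time zero, provided samples are quenched before ATP is added, every lane should show only free ubiquitin at about 8.5 kDa. At one hour, all reactions should show remaining free ubiquitin and ubiquitin-charged Uba1 variant at roughly 130 kDa, assuming the control fusion also activates normally. Only the VHH05 variant with tagged Ube2B should add a clear E2-ubiquitin band at roughly 27 to 28 kDa, possibly with weaker species near 36 kDa and above. Untagged Ube2B should give little or nothing at its expected position near 26 kDa, and the irrelevant-nanobody control should give little or no loading of either E2. A parallel reduced sample would remove the thioester bands and leave any lysine-linked products.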